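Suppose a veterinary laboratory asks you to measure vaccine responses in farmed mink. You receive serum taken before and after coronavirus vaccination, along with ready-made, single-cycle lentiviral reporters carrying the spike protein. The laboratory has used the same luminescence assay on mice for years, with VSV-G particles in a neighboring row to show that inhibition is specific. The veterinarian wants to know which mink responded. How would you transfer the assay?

Begin by treating the control as untested, because you have changed species. Ferrets show why. Their serum can neutralize VSV-G particles nonspecifically, even after heating and receptor-destroying enzyme. With ferrets, you would start with RdPro, a modified feline RD114 envelope. With mice, either envelope is reasonable. The ferret evidence is slim, and kinship does not tell us how mink will behave, so here you test both.

Take several pairs of sera and titrate them against each control, from the most concentrated serum you intend to use. Match the cells, backbone and serum preparation to the real assay. Subtract background, divide by the background-subtracted no-serum signal, and multiply by 100. You want a level line near 100%, with scatter comparable to that of the no-serum wells.

If VSV-G gives that line, keep it. If it sags while RdPro holds and prevaccination serum spares the spike particles, use RdPro. If both sag, check for cell damage or general inhibition. Skip this exercise, and you could dismiss a real vaccine response as nonspecific.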